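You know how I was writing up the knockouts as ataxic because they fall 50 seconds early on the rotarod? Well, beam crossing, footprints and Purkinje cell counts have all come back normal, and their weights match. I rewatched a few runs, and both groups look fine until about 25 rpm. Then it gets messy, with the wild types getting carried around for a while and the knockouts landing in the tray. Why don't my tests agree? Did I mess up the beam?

Your beam is probably fine. Wild types being carried around are clinging to the rod, and those passive rotations add time after they've stopped walking. If both groups lose their footing near 25 rpm, the 50 seconds probably reflects hanging on, so I'd drop "ataxic" for now.

Rescore the videos, blind to genotype, noting the first full passive rotation, the number of rotations and the fall. Split each trial into walking time, up to the first rotation, and time remaining afterward. A trial with no rotation is all walking time. The group differences in the two parts will add up to your 50 seconds.

- If walking times match, the knockouts are probably less able or less inclined to cling. Weak grip is my first bet, so measure grip strength and inverted screen hang time, with three trials a few minutes apart over padding. If they're weak, look at muscle, nerve and neuromuscular junctions.
- If they match but strength is normal, the knockouts may simply let go more readily. Look for jumping or earlier exits on successive trials.
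- If walking time is shorter, consider fatigue or a subtle coordination deficit at speed. Try fixed speeds of about 15, 25 and 30 rpm. Immediate trouble only at high speed favors coordination, while late falls at moderate speed favor fatigue. A narrower beam, around 6 mm, can reveal slips that a wide one misses.

In the paper, report both latencies, rotation counts and the proportion of trials with passive rotation in each group, so readers can see where the difference arises. Before calling walking normal, check that the confidence interval for that difference excludes a meaningful deficit.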